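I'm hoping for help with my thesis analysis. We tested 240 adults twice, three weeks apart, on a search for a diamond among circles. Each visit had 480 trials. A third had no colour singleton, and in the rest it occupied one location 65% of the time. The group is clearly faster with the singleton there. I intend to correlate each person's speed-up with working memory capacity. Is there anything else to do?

Yes. People whose attention is captured more strongly have more to suppress, so the speed-up inherits whatever relates to capture. Its reliability may also come from a small minority. Your group effect stands, but the correlation needs the following work.

1. Keep the no-singleton trials. Using mean correct response times, define S as rare location minus frequent location, and C as rare location minus no singleton. Call memory capacity Y.

2. Estimate the reliability of all three. Split trials randomly within conditions thousands of times, average the correlations between halves, and apply 2r/(1+r).

3. Plot odd against even scores and visit one against visit two. Obtain robust distances from the minimum covariance determinant, with a cutoff fixed beforehand, such as 13.8 for squared distance. Give reliability with and without flagged people, since their scores may be real. Be prepared for most of the reliability of S to go.

4. Remove the noise that S and C share by building them from non-overlapping rare-location trials. Better still, fit all three conditions and Y in a hierarchical model with correlated participant effects, because adjusting for a noisy C leaves some confounding.

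5. Present the raw and capture-adjusted correlations with intervals. The latter is (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], evaluated for each posterior draw if you use the model. This is the crucial comparison, as S can pick up about half of capture's correlation with memory.

6. Rerun both correlations without the flagged people.

Link memory specifically to learning only if the result holds after adjustment and exclusion. If adjustment erases it, learning and distractibility remain inseparable. The expected correlation cannot exceed √(reliability of S × reliability of Y), so a null says little when reliability approaches zero. These expectations rest largely on one task, and extra sessions are an unproven remedy, so let your own estimates guide you.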